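How much of a result was in the stock before the experiment began? Certain fission yeast genes spread by killing spores that do not inherit them. During ordinary laboratory crosses, a related gene can become an antidote, probably by copying some of the killer's sequence. Tested in that stock, a potent killer appears weak.

E. coli K-12 offers another example. It seems ideal for coupling foreign sugar chains to proteins, having stopped making its own O-antigen chain. Yet remnants of that pathway can hinder coupling, so a sound design performs poorly. In each case, unexamined genes alter an outcome that is attributed to the thing under test.

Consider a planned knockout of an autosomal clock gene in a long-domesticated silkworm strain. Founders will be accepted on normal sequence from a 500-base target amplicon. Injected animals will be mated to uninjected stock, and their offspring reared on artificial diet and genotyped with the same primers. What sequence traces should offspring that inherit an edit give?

The textbook expectation is a mixture of edited and normal sequence, but this presumes that the domesticated stock supplies an intact gene. As with the yeast parents and the bacterial host, its history may have decided otherwise. Here the concern is missing DNA, so the remedy lies in counting copies. An edit inherited opposite an old deletion of a primer site would give a pure edited trace, and be wrongly scored as homozygous.

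Whether this silkworm strain has such an allele is unknown. White-eyed Gryllus bimaculatus crickets can have one: a large period deletion that removes exon 2, mimics a knockout, and leaves carriers with normal target sequence.

Therefore, amplify the target and a neighbouring exon with an unlinked control, reading reproducible target failure as a possible genotype. Require two copies in all founders and later mates. Quantitative PCR against a single-copy autosomal gene should give about 1 for these and 0.5 for carriers. Accept an edited homozygote only when it has two copies and both parents carried the edit.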